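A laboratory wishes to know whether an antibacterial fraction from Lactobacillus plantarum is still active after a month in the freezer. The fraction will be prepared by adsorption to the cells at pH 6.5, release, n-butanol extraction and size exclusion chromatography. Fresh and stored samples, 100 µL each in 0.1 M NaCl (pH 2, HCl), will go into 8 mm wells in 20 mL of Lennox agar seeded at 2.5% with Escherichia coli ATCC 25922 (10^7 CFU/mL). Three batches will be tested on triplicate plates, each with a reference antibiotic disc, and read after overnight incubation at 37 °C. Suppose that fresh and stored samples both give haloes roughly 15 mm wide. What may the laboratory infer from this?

The main thing to check is what the wells contain that the antibiotic disc does not. Both samples carry pH 2 saline, so inhibition by acid would survive freezing perfectly and give matching haloes even if the compound had died. That error would not cancel in the comparison, and the disc would not reveal it.

The amount of acid is small, however. At pH 2, 100 µL holds about 1 µmol of HCl. In a standard plate the agar is a little over 3 mm deep, so a 15 mm zone around an 8 mm well contains roughly 0.4 mL. The acid would average only 2 to 3 mM there, and less as it diffused onward. The tryptone and yeast extract should hold that to a drop of roughly half a pH unit, whereas stopping E. coli needs a sustained pH near 4 to 4.5. You would need several times more acid to explain these zones. At most, it might affect a thin rim at the well's edge.

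Carried-over lactic acid or butanol could also inhibit both samples alike. But adsorption to the cells leaves most of the fermentation acid in the discarded supernatant, and size exclusion should remove most remaining small solutes. Either would need to persist at high concentration to clear this much agar, which is unlikely.

You can reasonably infer that the fraction is still active against this E. coli strain after a month in the freezer, with no large loss apparent. Zone diameter changes slowly with concentration, so similar haloes could conceal a modest loss, perhaps up to about twofold. A dilution series would be needed to claim equal potency. A well of pH 2 saline is an easy way to document the background, and I would expect it to show little or no clearing.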